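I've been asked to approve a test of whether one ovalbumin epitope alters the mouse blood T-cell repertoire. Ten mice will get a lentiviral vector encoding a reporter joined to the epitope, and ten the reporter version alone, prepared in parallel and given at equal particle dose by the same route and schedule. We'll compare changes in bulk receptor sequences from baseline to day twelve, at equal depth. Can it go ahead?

We're attributing a broad change to one small part of an injected package. That goes wrong when the comparison lacks the rest of the package, whose effects then get included. Empty vector can itself lower diversity roughly tenfold, probably through responses to the preparation, even when vaccine ELISPOTs point overwhelmingly to the antigen.

Here, though, both arms get equivalent particles and the reporter. Only the epitope differs, so the shared drop can't masquerade as its effect. I'll approve the plan unchanged, and compare the arms on log diversity change, clones above 1% and V/J usage.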